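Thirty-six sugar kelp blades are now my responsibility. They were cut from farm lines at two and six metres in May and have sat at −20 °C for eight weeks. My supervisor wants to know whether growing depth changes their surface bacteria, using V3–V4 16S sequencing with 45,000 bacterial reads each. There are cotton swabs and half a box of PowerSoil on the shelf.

Those supplies are tempting, but my primers will also recognize chloroplasts. Cotton would scuff open the kelp's surface cells, and the bead kit could increase the carryover. I want the bacteria away from the host before lysis, and freezing does not rule that out.

I will take 3 g of mid-blade, cut it uniformly, and cover it with sterile phosphate-buffered saline containing the detergent–enzyme product BFR Peroxyvir at 1%. It needs two hours at 180 rpm and 25 °C. I will drop the debris with 15 minutes at 300 × g, then bring the bacteria down from the supernatant with 10 minutes at 10,000 × g and 4 °C.

Given all that alginate, I will order QIAamp Fast DNA Stool. A tiny yield will not worry me provided it amplifies undiluted and differs from my sequenced blanks. If only tenfold or hundredfold dilutions amplify, I will purify again.

Assuming a tenth of reads are chloroplast, I need 45,000/0.9, or 50,000, per blade. That assumption is lightly supported, so I will check it on triplicate pieces first.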